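On a quick reading, I'd have said that TDP43 needs to condense into droplets to splice RNA, since removing the aromatic residues from its unstructured segments harms both. But the tryptophans among them contribute to splicing in their own right. With only the phenylalanines replaced, droplets disappear and splicing mostly survives.

I'd also have misread a bacterial kinase that controls sugar polymer production. Giving its tail phenylalanines instead of tyrosines ought to lock it in the unphosphorylated state. It can act phosphorylated instead, probably because those tyrosines also fasten subunits together. Twice, then, residues chosen for one role seem to have another.

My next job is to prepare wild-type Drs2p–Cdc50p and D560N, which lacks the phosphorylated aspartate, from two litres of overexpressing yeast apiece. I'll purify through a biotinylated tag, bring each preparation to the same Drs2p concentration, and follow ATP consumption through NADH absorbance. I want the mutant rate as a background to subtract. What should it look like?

I've picked this aspartate for its chemistry, much as those residues were picked for droplets or phosphate, without asking what else depends on it. The extra loss here is something I couldn't have deduced: D560N expresses both subunits at very low levels. Weaker subunit association is reported, but may not be the cause.

So I should expect a very dilute eluate. If its relative yield is r, concentrating it to match wild type could raise contaminating activity by roughly 1/r. Unlike the TDP43 error, this one would shrink the effect I'm after, because I'd subtract too much.

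I'll switch to E342Q, which is defective in dephosphorylation, keeps Cdc50p and comes through purification at wild-type levels. First I'll blot pilot eluates from equal culture volumes for both subunits. Then I'll assay equivalently prepared eluates with and without phosphatidylinositol-4-phosphate, always including phosphatidylserine. E342Q should show a similar background and no stimulation, and the wild type's stimulated increment will be my measure of Drs2p activity.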